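To test how osmolarity affects lymph vessel contractions, physiologists add a supposedly inert sugar alcohol to the bath. Sorbitol, however, slows the contractions in its own right, possibly through its metabolism, so even the control vessels beat too slowly.

Biochemists use phosphate merely to hold pH, yet it slows the activation of certain copper enzymes that cut polysaccharides and shortens their working lives, lowering final yields. In both cases, something present in bulk interferes with the activity it should support.

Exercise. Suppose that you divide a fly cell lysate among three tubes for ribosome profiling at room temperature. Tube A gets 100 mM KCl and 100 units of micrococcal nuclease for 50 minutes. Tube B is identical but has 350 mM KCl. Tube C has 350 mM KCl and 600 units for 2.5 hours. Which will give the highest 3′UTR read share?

Solution. KCl, like sorbitol and phosphate, is plentiful enough to affect the activity under way, here RNA cutting. It plausibly slows the nuclease, leaving B least digested. Anyone calling B the best washed would misread its extra fragments as translation.

Expect B to be highest. It is a particular property of 3′UTR footprints that they outlast high salt but disappear with digestion faster than coding footprints. Both A's lower salt and C's heavier treatment should therefore reduce their share. Results are not uniform across laboratories, so verify the ranking by dividing 3′UTR reads by all mRNA reads. Record salt alongside dose and time as a digestion condition, and titrate the nuclease whenever you change it.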